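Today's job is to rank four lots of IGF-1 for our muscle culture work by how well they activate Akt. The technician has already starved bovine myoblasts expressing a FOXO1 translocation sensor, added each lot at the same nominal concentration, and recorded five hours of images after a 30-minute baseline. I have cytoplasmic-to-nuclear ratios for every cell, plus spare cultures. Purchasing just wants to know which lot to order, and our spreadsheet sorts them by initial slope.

Can I attribute that slope to Akt? In MCF10A cells given EGF with insulin, part of the first hour's export persists when Akt is blocked. Something similar here would have me ranking lots on mixed activities, even after baseline correction. I cannot assume the same timing in bovine cells with IGF-1, so I will measure it.

I will leave some spare cultures unstimulated and stimulate others after vehicle, MK2206 or ipatasertib, with each drug at its lowest fully effective dose. For every frame, I will divide the median change in ratio under drug by that under vehicle. If the inhibited traces jump and then sink, that alone will not make me doubt the stocks.

Once both quotients stay around zero, I can start scoring. My tentative window is 90-300 minutes, taking each cell's median minus its baseline median. Inhibited cultures should come out near or below unstimulated ones. If all four lots reach the same ceiling, I will repeat with less IGF-1 before recommending one.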